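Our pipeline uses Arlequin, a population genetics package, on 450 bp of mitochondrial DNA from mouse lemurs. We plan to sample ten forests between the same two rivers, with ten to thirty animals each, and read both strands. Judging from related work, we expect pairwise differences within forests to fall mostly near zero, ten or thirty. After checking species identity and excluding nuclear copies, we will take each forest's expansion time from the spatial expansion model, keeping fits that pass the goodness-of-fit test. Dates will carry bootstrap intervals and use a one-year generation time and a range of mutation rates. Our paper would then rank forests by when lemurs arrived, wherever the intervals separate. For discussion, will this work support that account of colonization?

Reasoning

Reading both strands and excluding nuclear copies and other species should remove the main artifactual sources of divergent haplotypes. The one-year generation time is probably short, but an error shared by all forests rescales every date equally, as does the mutation rate, so neither would change your ranking.

What matters more is what the fitted time measures. The spatial expansion model assumes that one small, fairly uniform population spread into many demes exchanging migrants. Two lineages sampled in a forest either share a recent local ancestor, giving a peak near zero, or trace back through other demes to the original expansion, giving one further peak. Your zero peak is therefore expected, especially as female mouse lemurs stay near their birthplace. But the second peak dates the expansion of the whole network. The model has no parameter for arrival in a particular forest.

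You also expect two nonzero peaks where the model supplies one. Thirty differences in 450 bp is nearly 7% divergence, and ten is about 2%, which suggests old lineages that could long predate these forests' occupation. Imagine two forests settled on the same day from one mixed source. If drift leaves one with lineages ten steps apart and the other with lineages thirty steps apart, their estimated ages will differ threefold. Where all three peaks occur, the fit may settle on either nonzero one according to sampled frequencies.

Your statistical filters would not reliably catch this. With ten to thirty related animals at one locus, the fit test has little power, and passing does not validate the history. The bootstrap simulates under the fitted model, so intervals can separate simply because the fits chose different peaks.

I am fairly confident, then, that this work will not support a ranking by arrival, even where intervals separate. The risk is that dates cluster around two values and look like two colonization waves. Frame the paper around regional lineage history and differentiation among forests, and drop the arrival order.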